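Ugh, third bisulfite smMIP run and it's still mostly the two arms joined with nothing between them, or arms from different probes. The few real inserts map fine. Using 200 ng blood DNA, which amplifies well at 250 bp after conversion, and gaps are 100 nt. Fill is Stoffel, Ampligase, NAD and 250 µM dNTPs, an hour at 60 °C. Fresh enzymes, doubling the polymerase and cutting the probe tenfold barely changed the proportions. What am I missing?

My best bet is the fill conditions: too much dNTP, and too hot and short. With Stoffel and Ampligase on converted DNA, more dNTP can mean fewer inserts, possibly because the polymerase displaces the ligation arm or extends misbound probes. Some protocols work well with far more than nanomolar dNTPs, so test this on your panel.

I would try these in order:

1. Fill for 16 hours at 5, 50 and 500 nM dNTPs, each at 50 and 53 °C, beside your current reaction. Even 5 nM supplies ample nucleotide for hundreds of targets. Sequence the pilot and choose by insert fraction and targets covered, since empty circles also add to yield.
2. Check the arm melting temperatures against the converted sequence. AT-rich arms may not hold at 60 °C, so hybridize down to 50 °C and lengthen any that are still too weak.
3. Separate the fill from the ligation, since imperfect sites can splint unextended arms together. Fill with Stoffel and dNTPs alone, then add Ampligase and NAD for another 30 to 60 minutes. Prewarm the additions and keep the tubes on the block, since cooling encourages mispairing.
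4. Rule out surviving linear probe, which can generate short and chimeric products during PCR. If that is the source, use fresh exonucleases I and III, digest longer and reduce the cycle number.

Include no-polymerase, no-ligase and no-DNA controls, and compare them by qPCR and gel. A short product that needs ligase and DNA but not polymerase supports splinting by the template. If it persists without DNA, the probes are joining on their own or on each other. If it persists without ligase, look at digestion and PCR.

Also count the empty reads by probe. If a few dominate, drop or redesign those. Even with a good fill, only about half of an unbalanced panel may be usable. As a fallback, gel purify the full-length band, which runs 100 bp above the empty product. Check unique molecule counts afterwards, because size selection improves the read fraction but cannot restore complexity.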